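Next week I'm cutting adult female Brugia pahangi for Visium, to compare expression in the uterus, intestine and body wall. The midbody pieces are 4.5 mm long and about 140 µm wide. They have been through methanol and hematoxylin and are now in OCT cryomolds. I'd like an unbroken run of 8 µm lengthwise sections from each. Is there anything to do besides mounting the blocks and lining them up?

Yes, re-embed each piece on OCT already sectioned flat on the chuck. Worms can freeze askew inside a perfectly aligned block, and just 1° would cost over half your full-length sections.

After cutting the flat surface, keep the head angle and chuck rotation unchanged. Free the cold worm from its old OCT, lay it down touching throughout, cover it with chilled OCT and freeze instantly without melting the support. The worm itself now parallels the cut.

RNA appears to tolerate this, but evidence is sparse, so compare integrity on spares handled both ways.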